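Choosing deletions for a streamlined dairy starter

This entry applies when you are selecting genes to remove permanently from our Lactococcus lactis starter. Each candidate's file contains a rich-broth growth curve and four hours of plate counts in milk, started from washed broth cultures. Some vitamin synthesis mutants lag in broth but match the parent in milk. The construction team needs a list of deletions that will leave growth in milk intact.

Such counts can arise when cells bring reusable cofactor from broth into milk. An eightfold excess covers three doublings, and even cells that struggled in broth may have enough for milk. Evidence for this effect comes from another species, so test each candidate before listing it.

1. Confirm the vitamin requirement in defined medium, then find a dose that restricts yield without reducing viability. Omitting a required vitamin gives no usable inoculum.
2. Pregrow mutant and parent with that dose and with an ample one. This matters most, because limitation drains pools that washing leaves behind, while the ample culture controls for the medium.
3. Inoculate milk with and without a separately titrated vitamin supplement. Rescue distinguishes shortage from starvation damage.
4. Track log2(final count/initial count) through repeated transfers, because a plateau may come late.
5. Approve the deletion if the depleted mutant keeps pace unsupplemented. Retain the gene if only that inoculum fails and the vitamin rescues it, since synthesis is probably needed. Defer unrescued failures, because their cause is unresolved.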